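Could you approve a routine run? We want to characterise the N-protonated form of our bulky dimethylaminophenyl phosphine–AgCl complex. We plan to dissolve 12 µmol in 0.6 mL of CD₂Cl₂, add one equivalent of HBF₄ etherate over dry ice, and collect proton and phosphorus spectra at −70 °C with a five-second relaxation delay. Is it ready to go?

I'd change one reagent first. You are relying on an inert counterion to leave a labile complex undisturbed. However, when a metal can escape into a precipitate, an anion that binds nothing also does nothing to keep it dissolved, and the ligand left behind is free to take up acid.

For you, that means AgCl and a phosphonium salt. Triflic acid does exactly this, even at your temperature. HBF₄ hasn't been tested, but probably behaves the same way. You could even mistake the wreckage for product, because its P–H coupling, about 480 Hz, is almost identical to the product's Ag–P coupling.

Use 3 µL of 4 M HCl in dioxane, still adding and transferring cold. You might expect chloroargentate formation to be a nuisance, but it appears to be what saves the Ag–P bond: the product is best described as an ammonium/P–AgCl₂⁻ zwitterion. Look for its N–H near 10 ppm at −70 °C. Then record proton-decoupled ³¹P spectra at −60 and −50 °C, where bound silver gives a broad doublet and phosphonium only a singlet. Set −50 °C as your ceiling, since the product slowly decomposes above it.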